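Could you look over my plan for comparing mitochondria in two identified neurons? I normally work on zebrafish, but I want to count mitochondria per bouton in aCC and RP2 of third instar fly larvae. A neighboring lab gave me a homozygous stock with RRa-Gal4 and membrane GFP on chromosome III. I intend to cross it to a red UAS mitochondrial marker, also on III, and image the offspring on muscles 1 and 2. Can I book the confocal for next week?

Book it for a pilot, but allow several generations before the full comparison. Your cross leaves one copy of the driver-GFP chromosome, so expect green aCC terminals on muscle 1 and little else. Seeing RP2 on muscles 2, 9 and 10 generally takes two copies.

Use next week to view your offspring beside the parent stock, scoring each muscle in both colors. Experience varies among labs, and your red reporter may be more or less sensitive than the GFP.

Unless that shows dependable RP2 labeling with one copy, proceed as follows:

1. Collect virgin daughters from your cross, in which the marker can recombine onto the driver chromosome, and mate them to balancer males.
2. Establish recombinants over TM6B with Tubby, and confirm all three transgenes.
3. Cross a recombinant to the original homozygous stock and choose non-Tubby larvae. They carry two drivers, two GFP reporters and one mitochondrial marker.
4. Verify that RP2 is visible posterior to aCC, then measure both neurons in this same genotype, using only boutons you can trace to each.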